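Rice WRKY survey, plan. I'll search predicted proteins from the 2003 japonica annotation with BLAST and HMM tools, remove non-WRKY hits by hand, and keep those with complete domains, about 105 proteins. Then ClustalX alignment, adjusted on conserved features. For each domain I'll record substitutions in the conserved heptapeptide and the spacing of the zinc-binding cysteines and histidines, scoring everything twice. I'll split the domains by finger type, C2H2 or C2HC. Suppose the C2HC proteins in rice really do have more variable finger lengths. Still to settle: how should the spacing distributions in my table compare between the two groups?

The comparison would be distorted if my searches discarded domains with unusual finger lengths. That seems unlikely, because BLAST and profile HMMs tolerate insertions, and the conserved heptapeptide and surrounding residues provide much of the score. Keeping complete domains requires the zinc ligands to be present, without imposing a fixed spacing. An occasional faulty gene model in the 2003 annotation could lose a domain or add an outlier, but would hardly reverse a pattern across about 105 proteins.

Spacing is a count of actual residues between ligands, so alignment gaps do not change it, and scoring twice should catch slips. Finger type depends on whether the last ligand is histidine or cysteine, so the grouping does not build in a length difference.

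My table should therefore show the real contrast. C2H2 domains should cluster tightly, mostly around C-X4–5-C-X22–23-H-X-H, while C2HC domains should have a broader distribution, with more distinct spacings and a wider range, probably most visibly between the second cysteine and the histidine.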